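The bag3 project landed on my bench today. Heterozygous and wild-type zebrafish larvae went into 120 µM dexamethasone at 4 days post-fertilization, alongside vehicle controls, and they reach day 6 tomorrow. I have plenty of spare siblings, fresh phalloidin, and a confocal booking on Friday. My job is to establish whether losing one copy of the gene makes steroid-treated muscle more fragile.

Ordinarily I would fix straight from the dish, but both genotypes could then look intact, probably because resting larvae barely strain their weakened fibers. Tomorrow I will first let them swim at 39 °C for an hour. Tricaine must wait until afterward, since it stops swimming, and fixation follows immediately. Each genotype needs drug and vehicle groups, both heated and unheated. The conditions are not widely validated, so I will check on spare siblings that heating mildly damages treated wild types and largely spares vehicle controls. Then I can compare detachment under that challenge.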